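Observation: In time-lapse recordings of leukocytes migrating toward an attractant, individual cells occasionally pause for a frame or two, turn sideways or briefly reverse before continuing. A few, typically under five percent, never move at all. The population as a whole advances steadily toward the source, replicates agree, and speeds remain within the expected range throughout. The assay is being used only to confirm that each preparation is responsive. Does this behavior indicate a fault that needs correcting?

No, this is normal leukocyte behavior, and nothing needs correcting. Chemotaxis is a biased random walk in which cells extend competing protrusions, pause to repolarize and sometimes head the wrong way before reorienting. A nonmotile fraction under five percent is also unremarkable, since most preparations contain a few damaged or firmly stuck cells.

Steady population movement toward the source, expected speeds and agreement between replicates are exactly what a responsiveness check should show, so accept these preparations and carry on. Keep the pauses and reversals in the tracks, because removing them inflates speed and directionality, and treat the stationary cells the same way each time.

It is useful to log mean speed, forward migration index and percentage motile for each preparation. You would only need to investigate if those moved clearly outside your usual range, or if the population stopped outperforming a buffer-only control.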